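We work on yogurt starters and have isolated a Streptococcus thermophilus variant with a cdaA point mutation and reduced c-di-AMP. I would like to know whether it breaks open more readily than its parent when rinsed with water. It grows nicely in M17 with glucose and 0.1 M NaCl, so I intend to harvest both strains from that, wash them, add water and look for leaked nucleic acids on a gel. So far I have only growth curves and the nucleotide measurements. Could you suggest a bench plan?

Your cells would go into the test straight from salted, rich broth. In low-c-di-AMP Lactococcus lactis, growth in either glucose-M17 or added NaCl can hide fragility, and washing does not undo the protection. The likely reason is that growth sets the turgor cells bring to the shock. Your strains could therefore look alike even if they differ.

That evidence is qualitative and may not transfer to your species, so make the first run a comparison of media.

1. Keep your present broth and growth temperature for stocks and starters.
2. Make glucose-yeast extract broth (GY) from 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter, without NaCl.
3. Dilute each strain 1:100 into GY and, separately, into your usual broth. Treat unsalted GY as the main test. As rescue controls, also grow the variant in GY with 0.05, 0.1, 0.15 and 0.2 M NaCl.
4. At an OD600 near 0.5, spin down 1.5 mL for 3 minutes at 12,000 × g.
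5. Wash in 0.1 M K2HPO4, brought to pH 6.5 with phosphoric acid and containing 10 mM MgSO4. Wash again in a tenfold dilution of that buffer. Spin for 1 minute after each wash.
6. Suspend the cells in 100 µL of pure water, and within 1 minute start a 3-minute spin at 17,000 × g.
7. Load 20 µL of each supernatant on agarose.

A fragile variant should give heavier genomic DNA and rRNA bands than its parent, and these should fade after growth with salt. If it will not grow in plain GY, find the least NaCl that allows growth and give the parent the same. If every lane is blank, examine the washes for early lysis and try another medium before calling the strains equally sturdy.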